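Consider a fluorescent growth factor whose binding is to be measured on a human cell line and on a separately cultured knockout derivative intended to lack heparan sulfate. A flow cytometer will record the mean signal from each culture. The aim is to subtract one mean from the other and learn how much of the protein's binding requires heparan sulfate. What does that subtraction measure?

A culture's mean signal arises by adding the contributions of individual cells, so each cell type counts in proportion to its abundance. Let truly deficient cells average B and parental cells average B + G, where G is the quantity sought.

Let a fraction f of the knockout culture make heparan sulfate. Assume that these cells bind exactly as the parent does. Then:

Knockout mean = (1 − f)B + f(B + G) = B + fG.

Parent mean − knockout mean = (1 − f)G.

A small difference can therefore reflect either a small G or a large f, and the two means cannot distinguish them. Nor is f necessarily constant. Positive cells are known to take over within weeks in one stock of the CHO mutant pgsB-618, which is grounds for checking this human line.

It follows that f needs its own measurement at the assay passage. Stain both cultures with anti-heparan sulfate antibody an hour after trypsinising, include viability and secondary-only controls, and inspect the histograms. Subclone or replace a mixed knockout, and take the difference as an estimate of G only when the parent is positive and the knockout uniformly negative.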